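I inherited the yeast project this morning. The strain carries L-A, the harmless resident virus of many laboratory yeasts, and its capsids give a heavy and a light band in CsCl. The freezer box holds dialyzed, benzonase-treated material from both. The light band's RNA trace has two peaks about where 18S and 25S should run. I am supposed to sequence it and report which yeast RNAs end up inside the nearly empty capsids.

I'm tempted to write "trapped ribosomes," but would those peaks be there without capsids? Cellular complexes could band at that density and keep benzonase off their RNA. Nothing in the box tests that, and I can't assume yeast background matches that of other cells.

I need a matched L-A-free strain, also lacking L-BC so that those capsids don't confuse things. I'll make three fresh paired preparations from equal cell numbers, mark both band heights on the control tubes and collect there regardless of appearance. Dialysis, digestion and library preparation must all match. I'll write down yields too, since those peaks may only look tall through autoscaling.

My candidate list will come from particle counts per million over same-position control counts per million. After dropping low counts, I'll start at eightfold and adjusted p below 0.01 in edgeR. Viral reads will depress host proportions, so I also want equal-volume RT-qPCR.

Any hits will still need rebanding and a shell-opening digestion alongside the control. If 18S isn't enriched, I'll write "indistinguishable from background," which leaves random capture open.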